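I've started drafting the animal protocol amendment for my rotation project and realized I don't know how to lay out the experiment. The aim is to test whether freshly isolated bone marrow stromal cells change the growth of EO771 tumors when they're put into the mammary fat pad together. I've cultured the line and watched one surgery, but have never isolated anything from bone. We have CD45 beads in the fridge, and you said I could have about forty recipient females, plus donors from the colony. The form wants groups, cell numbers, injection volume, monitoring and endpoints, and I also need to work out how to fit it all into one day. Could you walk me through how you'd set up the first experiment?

I'd hold the tumor dose constant and test a range of stromal doses. Fresh marrow stroma can suppress growth at about one cell per ten tumor cells yet do little at equal numbers. That doesn't hold everywhere, so let the range check it in EO771.

1. Use five groups of eight C57BL/6 females, 8 to 10 weeks old. Give everyone 100,000 EO771 cells, either alone, with 10,000, 30,000 or 100,000 stromal cells, or with 10,000 CD45-positive cells as a control. Make 10,000 stromal cells your primary comparison. Randomize within cages. This will only detect large effects.
2. Do a practice isolation to establish yield, and provisionally request 15 syngeneic donors. Your CD45 beads are enough to start. They leave many erythroid cells, but adding Ter119 beads would enrich the stroma and change the effective dose.
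3. Crush femurs, tibias and hips, digest in about 2 mg/mL collagenase for 30 to 45 minutes at 37°C, filter, lyse red cells and deplete. Check viability and purity by flow.
4. Inject 50 µL of 1:1 PBS and growth factor reduced Matrigel into the fourth fat pad under isoflurane. Injecting through the skin is quicker, while a small incision gives surer placement but needs analgesia and wound checks. Get trained with dye first.
5. Check mice daily for three days, then weigh them and take blinded caliper measurements three times weekly, calculating volume as length × width²/2.
6. Make tumor weight on a common day, around day 21, your primary outcome. Typical humane endpoints are a 15 mm diameter, ulceration, 20% weight loss, impaired movement or distress, but use your institution's limits.

On the day, harvest bones at 8, digest at 10, deplete at 11:30 while a helper collects the EO771 cells, and inject from 1 to 4, alternating groups. Prepare 30% extra, mix in small batches, and keep everything, including syringes, on ice so the Matrigel stays liquid.

If yield or time is tight, run two days with every group represented on each. Cultured stroma is the fallback for numbers, though culture changes the cells and they'd need their own titration. Include practice animals and a repeat experiment now to avoid a second amendment.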